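When a light-activated RNA editor works in the dark, it is easy to blame its guide RNA. In fact, most of that editing can occur without any guide: light controls only recruitment, and the plentiful enzyme stays active throughout.

Plant cells with an inducible growth-hormone gene invite a similar misreading. Inducer may add no growth, suggesting a useless gene, when uninduced expression already supplies the benefit. Both baselines contain the activity they supposedly lack.

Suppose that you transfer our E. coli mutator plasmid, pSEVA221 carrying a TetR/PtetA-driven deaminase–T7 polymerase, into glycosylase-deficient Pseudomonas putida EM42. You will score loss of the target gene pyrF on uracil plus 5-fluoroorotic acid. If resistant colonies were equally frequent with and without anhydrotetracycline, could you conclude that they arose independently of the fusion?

Your untreated flask, like the dark sample and the uninduced plant cells, lacks only the trigger. Continuing activity would make a dependent outcome look independent, so the fusion could be causing most mutations in both flasks.

This cassette can lose virtually all its E. coli regulation in P. putida and stay on. The reason is unknown, and other labs report anything from poor to excellent Tet control, so check yours.

1. Clone GFP into the exact cassette and backbone.
2. Run cytometry in both hosts with zero and 0.5 µM inducer over two hours, including empty vector.
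3. Read overlapping bright peaks, with about 1-fold induction, as constitutive expression.
4. Judge the fusion against a polymerase-only strain with the same repair defect.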